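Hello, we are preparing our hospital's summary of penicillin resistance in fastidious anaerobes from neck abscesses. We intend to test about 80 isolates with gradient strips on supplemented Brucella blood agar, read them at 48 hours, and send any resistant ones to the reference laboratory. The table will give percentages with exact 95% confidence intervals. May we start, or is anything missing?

One thing is missing, because only one kind of result gets a second opinion. Under that arrangement, in any field, wrong positives are corrected while wrong negatives stand, so checking can only lower the total. Your resistant isolates will be verified, but any misread as susceptible will go straight into the table, and clinicians may put too much faith in penicillin.

Unfortunately, that is the way these strips tend to err. In fastidious anaerobes and Capnocytophaga they can read penicillin minimum inhibitory concentrations too low, perhaps missing half of the resistance. The size is uncertain, varies between genera and has no proven explanation. Your percentage would probably be an underestimate, and its interval would not allow for that.

Please send the susceptible isolates for agar dilution too, either all of them or a random sample, and base the rate on those results. If that is impossible, a nitrocefin beta-lactamase test is a sensible cross-check, though a negative cannot exclude resistance. In that case, label the figure "by gradient strip", and state that susceptible results were unconfirmed and the true frequency may be substantially higher.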